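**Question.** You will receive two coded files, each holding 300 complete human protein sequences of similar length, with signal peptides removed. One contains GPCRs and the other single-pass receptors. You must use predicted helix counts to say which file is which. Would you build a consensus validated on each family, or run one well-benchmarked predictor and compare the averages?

**Model answer.** The second option trusts a tool on particular families because of its record on proteins at large. Such expectations lean toward their source, much as experience with HIV antibodies can exaggerate how readily macaques reject other antibodies, possibly because the former are heavily mutated.

A predictor with 80% general accuracy can indeed miscount half of a GPCR set. Findings vary among laboratories, so anyone reporting exact counts should test several tools on known members.

To mislead here, however, the errors would have to close a gap of six helices between the file averages. Missing or adding a helix or two ruins an exact count, but even in every sequence it would leave the order unchanged. I would run the single predictor and identify the file with the higher average as the GPCRs.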